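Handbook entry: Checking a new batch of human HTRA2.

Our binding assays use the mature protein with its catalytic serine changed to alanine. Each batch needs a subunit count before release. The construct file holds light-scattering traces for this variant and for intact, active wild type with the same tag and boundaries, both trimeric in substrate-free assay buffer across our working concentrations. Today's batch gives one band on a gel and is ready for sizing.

An inactive HtrA can mislead when it stands in for a wild type that nobody has measured, because the substitution can change assembly. Here the file already shows that the two agree under our conditions. Use the routine check, with no new wild-type preparation.

1. Equilibrate the calibrated sizing column in assay buffer, since that is where the agreement was established.
2. Spin the sample and load it within the working concentration range. Spinning removes debris, and staying in range keeps the run comparable with those on file.
3. Overlay the trace on the stored one. A peak in the same position indicates the same assembly, while material in the void volume indicates aggregation.
4. Divide the apparent mass by the sequence mass of one chain, expecting about three. Shape also affects elution, so settle a doubtful value by light scattering.
5. If the traces agree, record the batch as trimeric and release it. The variant is a validated substitute for this purpose.

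Repeat the wild-type comparison only if the construct or assay conditions change.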